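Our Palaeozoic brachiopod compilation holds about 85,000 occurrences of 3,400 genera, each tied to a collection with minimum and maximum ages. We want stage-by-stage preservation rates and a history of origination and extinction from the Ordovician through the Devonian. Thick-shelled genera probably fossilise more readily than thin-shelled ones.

Use PyRate's Gibbs sampler, since Metropolis-Hastings is too slow at this size.

1. Include Cambrian and Carboniferous occurrences to limit edge effects. Make ten age-randomised replicates, drawing one age per collection.
2. Choose the preservation model with -PPmodeltest, placing any shifts at stage boundaries. Set -pP 1.5 0 so the data inform the prior's rate.
3. **Leave out Gamma preservation heterogeneity (-mG), despite the shell differences.** With Gibbs sampling it can cause false convergence, in which stable-looking replicates give very different preservation rates. How often this happens is unknown.
4. Run 10 million iterations with 10% burn-in, extending until every effective sample size exceeds 200.
5. Overlay the replicates' preservation rates bin by bin, because pooling would disguise nonconvergence as dating uncertainty.
6. Check the computation by running both samplers on a subset. Without -mG, expect almost identical estimates.
7. Gibbs sampling blurs diversification rates, so pass each replicate's mean times (-ginput) to LiteRate. Start with 200 million iterations, check convergence and pool after burn-in.
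8. Report that preservation differences among lineages were ignored, since they may still matter.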